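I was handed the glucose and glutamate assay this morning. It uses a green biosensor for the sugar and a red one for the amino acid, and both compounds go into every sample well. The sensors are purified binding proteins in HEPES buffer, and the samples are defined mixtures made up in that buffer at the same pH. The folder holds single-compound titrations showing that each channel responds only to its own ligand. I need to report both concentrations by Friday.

I should use the ordinary standard curves and read each channel against its own.

Seeing two compounds in one well did make me pause. When living cells have to convert a precursor into the sensed metabolite, a second substrate can alter transport, enzyme levels or physiology. It may then boost a signal that it could never produce alone, and single-compound titrations would miss that. But my wells hold purified proteins, and I am adding the ligands themselves. Nothing is imported, converted or expressed, so that mechanism has nowhere to act. The titrations already cover binding of the wrong ligand and spillover between colours. I have no reason to build a co-feeding experiment around this job.

First, I will prepare fresh glucose and glutamate standards in the sample buffer, using the same sensor concentrations as in the unknowns. I want buffer blanks and sensor wells without ligand on the same plate.

Second, I will load each sample in triplicate at two dilutions. Staying within range matters most here, because a binding curve flattens near saturation and a small reading error then becomes a large concentration error.

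Third, I will let the plate reach a steady signal at one temperature and read it with fixed gain settings for each colour.

Fourth, I will subtract the buffer blank and fit each curve. If single-site binding fits and ligand is in large excess over sensor, the concentration is c = K_d × (F − F_0)/(F_max − F), where F_0 is the ligand-free signal and F_max is the saturated signal.

Finally, I will multiply by the dilution factor, confirm that the two dilutions agree, and rerun anything near a plateau. Then I can report both concentrations with their replicate spread.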